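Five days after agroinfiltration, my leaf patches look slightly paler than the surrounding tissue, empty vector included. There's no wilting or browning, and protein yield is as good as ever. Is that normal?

Yes, slight paling at five days is normal. Agrobacterium triggers a mild defense response and some chlorophyll loss in the infiltrated area. Since the empty vector does the same and your yield is unchanged, there's no sign that your protein is harming the tissue, so harvest as usual.

I'd only change things if later batches turn strongly yellow, brown or collapse, or if yield drops. In that case, try halving the inoculum (an OD600 of about 0.2 to 0.5 is usually plenty) or harvesting a day earlier. A photo of today's patches will give you a handy reference for what a good batch looks like.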